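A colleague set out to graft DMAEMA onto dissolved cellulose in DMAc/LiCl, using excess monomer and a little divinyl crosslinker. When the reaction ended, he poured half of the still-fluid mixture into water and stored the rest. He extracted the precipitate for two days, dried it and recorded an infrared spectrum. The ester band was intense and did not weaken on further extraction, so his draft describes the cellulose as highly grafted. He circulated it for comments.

An ester band looks much the same whether PDMAEMA is attached to cellulose or crosslinked into separate particles, and both forms withstand extraction. His steady signal therefore cannot distinguish them. Fluid mixtures can hold enough microgel to overstate grafting by a factor of ten or more.

He should return to the stored half and take out the particles, typically some 30 µm in diameter, ahead of precipitation. This requires a fivefold dilution with DMAc/LiCl at about 6.6 wt% salt, a 10-minute spin near 1,450 × g, and filtration of the supernatant on a 10–16 µm sinter. The filtrate can then enter water. The resulting solid and the pellet both need about five days of soaking, with the bath renewed at two-day intervals, and vacuum drying to constant mass.

The revised draft should present the purified solid's 1724/897 cm⁻¹ intensity ratio next to the original one, together with the microgel mass. It should also show whether the pellet is free of the 897 cm⁻¹ cellulose band. The new ratio supports relative comparisons, although covalent attachment remains unproven.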